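Blocking a function is seldom as complete as removing its source.

The protein GDF15 matures by being cut. Destroying the usual cleavage site restricts this in some cell lines, but Caco-2 cells still secrete a mature-sized product, possibly using a second site. A mutation validated in one host can thus fail in another.

Similarly, fibroblasts immortalised with the viral protein large T are often considered free of p53, a regulator of damage responses. Severe, prolonged DNA damage nevertheless induces its targets, probably by activating protein that was only restrained. Both blocks depend on circumstances.

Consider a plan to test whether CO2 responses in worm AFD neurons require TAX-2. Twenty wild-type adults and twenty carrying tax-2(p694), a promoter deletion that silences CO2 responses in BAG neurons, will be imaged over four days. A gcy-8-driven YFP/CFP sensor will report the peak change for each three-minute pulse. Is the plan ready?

The block has been verified in one setting and assumed in another, where any function that escapes will appear not to need the gene. BAG corresponds to the obliging cell line, and what remains of the tax-2 gene to the restrained p53. In AFD, the plan would understate the requirement: the late rise is enhanced in p694 but absent in the null tax-2(ot25). Whether leftover expression explains this is unresolved.

Add ot25, carrying the same sensor. Replace the peak, which mostly reports the spike on CO2 removal, with separate scores for dip, late rise and spike, since neither allele eliminates them all. For the rise, compare the pulse's last 30 seconds with the 30 seconds before onset. Finally, the null lowers gcy-8 activity, so retain and genotype dim animals, lengthen exposures, and image wild-type controls identically.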